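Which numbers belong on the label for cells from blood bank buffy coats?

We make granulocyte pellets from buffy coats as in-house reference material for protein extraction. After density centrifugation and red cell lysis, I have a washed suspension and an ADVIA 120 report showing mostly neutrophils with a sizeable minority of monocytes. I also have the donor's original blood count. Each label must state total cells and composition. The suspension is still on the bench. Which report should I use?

Best answer: An ADVIA differential depends on how much myeloperoxidase each cell still contains, and neutrophils shed some during even careful isolation. Those that stain faintly cross into the monocyte gate, so a nearly pure granulocyte preparation can appear contaminated. Your monocyte figure therefore cannot go on the label. Neither can the donor's percentages, because the gradient deliberately changed the mixture.

Take the suspension's total concentration from the baso channel, which relies on nuclear features and remains valid. Dispense a volume equal to the cells wanted divided by that concentration.

Now make a stained cytospin and classify about 400 cells. If you need a precise figure for a small monocyte fraction, use flow cytometry with lineage markers instead. Multiply each fraction by the cells per pellet, and name the method on the label.

As a cross-check, the baso polymorphonuclear fraction should roughly equal your neutrophils plus eosinophils. That channel cannot distinguish lymphocytes from monocytes, so it does not replace the slide.

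There is no established misclassification rate, but comparing your slide with the report will show the discrepancy for this batch.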